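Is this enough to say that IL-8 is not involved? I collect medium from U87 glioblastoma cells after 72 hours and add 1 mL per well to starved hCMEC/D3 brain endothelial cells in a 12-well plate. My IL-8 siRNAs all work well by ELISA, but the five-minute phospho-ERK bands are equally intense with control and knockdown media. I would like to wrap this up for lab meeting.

Calling this a negative could mistake a saturated response for an irrelevant ligand. With neat glioblastoma medium, the IL-8 that survives silencing, helped by factors such as Gro-α and VEGF, may be enough to activate ERK almost completely.

Make a dose curve from your control medium, covering neat, 1:5, 1:20, 1:50 and 1:100, and add weaker doses if the bands have not faded. You want a signal that has begun to decline but remains strong. Try around 1:20 first, although the right value depends on your cells and conditioning. For your wells, that means 50 µL of conditioned medium in 950 µL of serum-free medium.

Settle on the dilution before starting replicates, and use it for control and knockdown alike. Remove all the starvation medium, add the warmed mixture and keep your five-minute lysis. Expect any loss to be partial, and check that recombinant IL-8, restored to the diluted control level, reverses it.

At lab meeting, show the neat blot as well. An effect after dilution would not establish that IL-8 is required at full strength.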